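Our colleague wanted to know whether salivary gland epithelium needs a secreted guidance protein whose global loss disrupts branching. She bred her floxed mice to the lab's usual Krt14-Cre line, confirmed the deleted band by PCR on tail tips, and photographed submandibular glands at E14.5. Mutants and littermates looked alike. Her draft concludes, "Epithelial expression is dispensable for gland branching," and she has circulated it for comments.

The deletion was checked in tail tips. That band shows that some tail cells recombined, but says nothing about how many gland cells lost the gene. Undeleted cells can feed their neighbors a secreted protein, so a standard early driver may miss a phenotype that a later one uncovers.

She should quantify the floxed exon in sorted gland epithelium during branching. With a fraction p of alleles deleted, between max(0, 2p − 1) and p of cells are null. She should also use an independent epithelial driver, even a later one, with Cre-only controls, and consider flox/null animals if loss is partial. Branch angles and normalized spacing should be scored at several stages after Cre onset, with the fraction of embryos affected. Any disagreement calls for comparing the drivers' efficiencies and domains.

The problem has not appeared consistently across labs, so those checks may vindicate her. Until they show near-complete loss, the sentence should read: "We detected no branching defect in Krt14-Cre; flox/flox glands at E14.5. As deletion is unverified there, an epithelial requirement remains open."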